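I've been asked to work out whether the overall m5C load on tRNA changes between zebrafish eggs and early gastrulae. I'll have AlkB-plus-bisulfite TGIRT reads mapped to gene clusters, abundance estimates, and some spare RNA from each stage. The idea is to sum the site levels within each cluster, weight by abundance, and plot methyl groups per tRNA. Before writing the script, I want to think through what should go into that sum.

Each count I receive will be a blend of transcripts from several genes, copied by an enzyme that sometimes misreads. A C can come from a cytosine that resisted bisulfite, or from a member encoding U that was read as C. Elongator Met-CAT mixes C20 and U20 members and retains C there in early embryos, probably through misreading of a modified uridine. If I sum everything, I may count uridines as methyl groups.

Leaving other miscalls aside, I can write C/(C+T) ≈ f·m + (1−f)·e, with f the C-encoding share, m its conversion-resistant fraction, and e the U-to-C reading rate. My total needs the methylated part of f·m. A change in member expression or in e could draw a developmental trend with no change in m5C. Dividing by f would make any artefact larger, and is valid only if the U members measurably read almost entirely as T.

So my first job is to list each expressed member's base at every candidate site, for both stages. Sites with only C go into the sum after I check stem conversion and trimming of leading Ts. Mixed sites, especially at position 20, get no call and no correction yet.

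I'll use the spare RNA for untreated and AlkB-only libraries from each stage. One control won't serve both, since misincorporation varies between samples, and I can't take e from another cluster either.

Next I'll try separating members by differences elsewhere in the read that survive conversion, avoiding the queried base and all C/T differences. Then I'll count Cs per group, with and without bisulfite.

If U members give C without bisulfite and nothing else gives C after it, I'll exclude the site as an artefact. If C members retain C while their neighbours convert, I'll check for leftover m3C and validate independently, then add their contribution weighted by their own abundance. If I can't separate the members, I'll list the site as unresolved C retention and leave it out of the totals for both stages.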